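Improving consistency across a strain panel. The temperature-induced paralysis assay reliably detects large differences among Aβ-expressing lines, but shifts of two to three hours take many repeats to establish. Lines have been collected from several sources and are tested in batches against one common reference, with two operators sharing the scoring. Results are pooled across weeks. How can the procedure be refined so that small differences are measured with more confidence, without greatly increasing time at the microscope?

Your biggest gain will probably come from comparing each line with its reference within the same run, rather than pooling worms across weeks. Day-to-day shifts can easily match the two to three hours you're chasing. Estimate a median paralysis time per plate and analyze the differences by run, or use a survival model that accounts for run, plate and operator. Try this on your existing data first, since it will also show where the noise lies and how many repeats you need.

Check that one reference suits the whole panel. Lines marked with rol-6 tend to paralyze later than those carrying the same construct with intestinal GFP, so a mismatch can mimic or hide protection however often you repeat it. Give each line a wild-type Aβ reference with the same marker, rather than applying a fixed correction.

Spend your effort on independent runs rather than more worms. A reasonable start is two plates of 25 to 30 animals per line on four separate days, with twice as many reference plates because every comparison depends on them. Rotate which lines share a batch, code the plates, and have each operator score one plate of every line. Agree on one endpoint, such as no body movement after two prods even if the head moves, and occasionally score the same plate to check agreement.

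Next, tighten staging and induction. Keep all lines well fed at 16°C for three generations, use two-hour egg lays, and confirm L3 at upshift, since a slow grower can look protected. Use one batch of equal-volume plates and bacteria per run, and warm them unstacked in randomized positions. Stagger the upshifts to match scoring order.

To save microscope time, skip the early flat part of each line's curve and score hourly through the steep part, recording actual times and removing paralyzed worms. If that is still too much, short videos after a standard stimulus can replace live scoring once validated against it.

Finally, lines from different sources can differ by a few hours through background or Aβ dose alone. For the differences that matter, outcross four to six times to one wild-type stock, retaining the temperature-sensitive smg-1 allele, and check Aβ levels by blot.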